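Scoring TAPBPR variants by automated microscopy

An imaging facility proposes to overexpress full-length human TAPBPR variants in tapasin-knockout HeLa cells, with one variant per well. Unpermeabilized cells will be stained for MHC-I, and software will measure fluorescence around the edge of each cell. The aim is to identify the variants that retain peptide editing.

The natural first move is to count bright wells as active editors. However, in tapasin-knockout Expi293F cells, overexpressed intracellular TAPBPR restores HLA-A\*02:01 even when TN6 disrupts its binding to folded MHC-I. Imaging could mislead in the same way.

Instead, join each luminal domain to the HLA-G transmembrane domain. Because HeLa cells and their allotypes differ from that system, first check against empty vector that an active fusion rescues and its TN6 version does not at matched expression. Rely on purified-protein peptide exchange until those controls separate, and afterward use it to confirm imaging hits.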